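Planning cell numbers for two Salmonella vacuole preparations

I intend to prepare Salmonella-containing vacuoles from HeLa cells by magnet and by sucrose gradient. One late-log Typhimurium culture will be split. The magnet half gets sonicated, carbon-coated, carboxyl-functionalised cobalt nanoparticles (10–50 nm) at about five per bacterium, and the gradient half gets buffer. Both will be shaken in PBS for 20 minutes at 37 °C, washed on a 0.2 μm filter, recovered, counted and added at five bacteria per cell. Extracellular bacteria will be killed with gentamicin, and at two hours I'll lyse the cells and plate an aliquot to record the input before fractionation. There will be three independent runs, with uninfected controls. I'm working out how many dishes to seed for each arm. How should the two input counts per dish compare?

My input plate will count viable bacteria that escaped gentamicin and were released by lysis. It doesn't respond to cobalt or to whether a vacuole is intact, and if the particles never attached, I'd simply have two equivalent infections. So I need to ask whether tagging could change entry, survival or the dose I think I'm adding.

Could the particles obstruct the secretion needles or uptake? Even at 50 nm, five particles cover only about 0.01 square micrometres of a bacterial surface of roughly five, or around 0.2%. To cut invasion appreciably, they would have to disable a good share of the needles, and I see no reason for carboxyl groups to seek those out. Large aggregates could bridge bacteria into clumps, but sonication and the low particle ratio make that unlikely to affect much of the population.

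Could cobalt kill the bacteria or distort the count? The carbon shell limits dissolution, the exposure to free particles is short, and the amount of metal is tiny. So little dark material should also add almost nothing to an optical density reading. Time in PBS and filtration may cost some bacteria or some invasiveness, but both halves get that treatment, and counting after recovery corrects for unequal losses. Since I plate before fractionation, differences between magnet and gradient recovery haven't entered yet.

I expect the two input counts per dish to be about equal, within ordinary infection and plating variation, so I'll seed the same number of dishes for each arm, plus the uninfected controls. Matching counts won't prove that tagging worked or that the final vacuole yields will match, but I have no reason to add dishes to compensate for poorer invasion by tagged bacteria.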